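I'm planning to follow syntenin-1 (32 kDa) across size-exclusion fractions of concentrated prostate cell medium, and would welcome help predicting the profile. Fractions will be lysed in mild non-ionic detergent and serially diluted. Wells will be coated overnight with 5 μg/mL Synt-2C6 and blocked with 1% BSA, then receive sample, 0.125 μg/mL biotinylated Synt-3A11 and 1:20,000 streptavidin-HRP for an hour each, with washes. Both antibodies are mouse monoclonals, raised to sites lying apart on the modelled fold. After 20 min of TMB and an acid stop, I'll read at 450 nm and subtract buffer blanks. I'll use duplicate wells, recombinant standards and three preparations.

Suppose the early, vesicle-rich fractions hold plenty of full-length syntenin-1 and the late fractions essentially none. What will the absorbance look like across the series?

A sandwich ELISA gives colour when a protein is held by the coated antibody and also binds the labelled one. Syntenin-1 sits inside vesicles, so your detergent releases it for capture, and the bound HRP then reflects its concentration until the assay saturates.

On a 32 kDa protein, could Synt-2C6 leave no room for Synt-3A11? That would require overlapping or closely neighbouring sites. Each antibody touches a patch only roughly 2–3 nm across, with its bulk extending outwards, and proteins much smaller than this are routinely measured in sandwiches. With your sites lying apart on the fold, blocking is unlikely.

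Expect a clear A450 peak in the early, vesicle-rich fractions, falling to about zero after blank subtraction in the late ones, even where bulk soluble protein elutes. The strongest fractions may plateau at the lowest dilutions and then decline stepwise, so read concentrations from dilutions within your standard curve. All three preparations should share this shape, with peak height varying according to vesicle yield.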